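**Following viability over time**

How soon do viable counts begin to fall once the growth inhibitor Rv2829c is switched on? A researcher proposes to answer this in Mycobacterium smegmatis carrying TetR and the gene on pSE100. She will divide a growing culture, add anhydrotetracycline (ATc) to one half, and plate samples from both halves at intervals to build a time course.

Her design suits the question. Transformation into cells without TetR is needed when a screen might dismiss a gene because induction shows nothing, as happens with Rv3320c. This experiment instead times the action of a recognised inhibitor. It requires established cells and a defined starting moment, which unrepressed expression cannot provide.

Take a sample at time zero, add ATc, and plate serial dilutions from both halves on inducer-free agar. Since M. smegmatis counts can rebound within a day, concentrate the sampling in the first several hours and proceed with induction.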